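Gradient purification followed by nuclease digestion is intended to reveal which RNA a virus shell encloses. Yet resistant RNA turns up at the same gradient position from cells containing no virus, possibly sheltered in cellular complexes. Counting all of it as cargo overstates packaging.

Flow chambers are intended to reveal which bacteria adhere to a surface. At ordinary flow rates, however, settled cells stay put, and a mutant that barely attaches can seem moderately competent. Both methods equate persistence with belonging, although unrelated material can persist as well.

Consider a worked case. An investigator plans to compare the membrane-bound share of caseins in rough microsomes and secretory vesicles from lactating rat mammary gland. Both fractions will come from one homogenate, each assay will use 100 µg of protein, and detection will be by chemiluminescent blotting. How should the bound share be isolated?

Here too, whatever persists will be counted. Unextracted luminal casein is the counterpart of the background RNA and the settled cells. It would raise the estimate in either organelle, and could give β-casein a bound pool by mistake.

Carbonate at pH 11.2 leaves just such a remainder, even when reinforced with saponin, DTT and 1 M KCl. Lasting aggregates and entrapment in vesicles are possible explanations. As with the RNA, a gradient offers no rescue, because some of the remainder floats.

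The remedy is to disassemble the casein micelles while permeabilising the organelles. Incubate each sample for 30 minutes at 4°C in 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. Centrifuge at 110,000 g for one hour and wash. Roughly 15–20% of αs1-casein should stay with the microsomal pellet, while the share in secretory vesicles remains to be measured. Confirm by flotation, where αs1-casein should accompany the membrane marker calnexin and β-casein should be undetectable.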